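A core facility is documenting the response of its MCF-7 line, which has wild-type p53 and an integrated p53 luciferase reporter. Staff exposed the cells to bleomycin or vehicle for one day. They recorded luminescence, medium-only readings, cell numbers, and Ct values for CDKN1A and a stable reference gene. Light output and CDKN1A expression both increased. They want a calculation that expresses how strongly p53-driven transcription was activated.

Calculate background-corrected reporter induction per cell, support it with relative qPCR, and interpret the increase as p53 activation. The justification follows from how the signals arise.

A well's luminescence is L = B + kNr, where B is background, N is cell number, r is reporter output per cell and k is a detection constant. Rearranging gives S = (L − B)/N = kr. Dividing by N is the key correction, since DNA damage changes how many cells remain in the well.

The ratio F = S(treated)/S(vehicle) cancels k and gives fold induction. The difference D = S(treated) − S(vehicle) gives the added output in instrument units per cell.

In efficient PCR, product doubles each cycle, so starting abundance is proportional to 2^(−Ct). Define ΔCt as the target Ct minus the reference Ct. Transcript induction is then Q = 2^[ΔCt(vehicle) − ΔCt(treated)].

Attributing F and Q to p53 requires that the treatment has no other substantial route to these promoters. Histone eviction can provide one. Doxorubicin and some other intercalators activate integrated reporters without p53, and at least one raises endogenous targets too. F and Q can then agree for the wrong reason, and separating the routes takes matched p53-deficient cells plus a DNA-damaging control that preserves nucleosomes.

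Here the drug is bleomycin, which cuts DNA without evicting histones and is a standard p53-dependent stimulus. The extra route drops out, leaving the conventional interpretation.

Therefore, verify that readings exceed the blanks, compute F, D and Q for each independent experiment, and report their averages and spread. F and Q need not be equal, because luciferase protein and CDKN1A RNA turn over differently.

Evidence for the chromatin route is limited and inconsistent across laboratories. When extending this calculation to an intercalator, check for that route by measuring F and Q after removing p53.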